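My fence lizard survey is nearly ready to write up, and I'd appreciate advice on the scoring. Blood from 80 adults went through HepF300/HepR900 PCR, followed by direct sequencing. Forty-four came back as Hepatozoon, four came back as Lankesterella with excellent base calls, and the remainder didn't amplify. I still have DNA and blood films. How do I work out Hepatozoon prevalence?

Most people would count the Hepatozoon reads and divide by 80. However, your primers preferentially amplify eimeriorinids like Lankesterella in co-infected lizards, so even excellent base calls can hide Hepatozoon.

Treat those four animals as undecided, and test their DNA with hemogregarine-specific HEMO primers or melt-curve qPCR. A film showing gamonts also establishes hemogregarine infection, but calling Hepatozoon "not detected" requires a negative molecular retest. Until then, give detected prevalence as 44/80 to 48/80, or 55–60%. Evidence for the bias is sparse, and known mixtures would let you check it.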